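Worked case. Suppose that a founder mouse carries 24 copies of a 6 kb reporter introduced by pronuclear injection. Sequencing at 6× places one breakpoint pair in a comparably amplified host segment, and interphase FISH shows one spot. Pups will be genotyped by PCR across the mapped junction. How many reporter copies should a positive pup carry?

Answering "24" assumes that everything counted lies in the one structure located. Yet mapping that relies on borders can overlook a large block with few of them.

Here, a reporter-only concatemer would have just two host junctions. Virus-only arrays of integrated HPV can escape shallow sequencing, probably on that account, so the possibility is worth testing in the mouse. An unlinked concatemer would segregate, leaving some positive pups with fewer copies and falsely suggesting an unstable locus. A closely linked one would usually travel along unnoticed.

No firm number follows, because one breakpoint pair, one spot and matching amplification do not demonstrate a single array. Digest DNA with an enzyme that cuts the reporter once, and probe a Southern blot for it. Head-to-tail copies should appear at 6 kb, while the junction bands' share estimates the fraction in alternating repeats. Confirm by two-colour fiber-FISH, including reporter-only fibers. Since founders can be mosaic, make these measurements in first-generation pups too.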